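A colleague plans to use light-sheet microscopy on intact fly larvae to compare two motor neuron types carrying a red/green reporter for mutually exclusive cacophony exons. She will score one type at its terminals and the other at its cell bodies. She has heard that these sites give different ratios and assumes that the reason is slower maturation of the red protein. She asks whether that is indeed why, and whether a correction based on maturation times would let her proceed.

The effect she has heard about is real. These reporters favor the dominant exon at both sites, and more strongly at terminals. Her explanation fits poorly, however. For one exon pair, the shift runs in the same direction after the colors are exchanged, so an inherent difference between the proteins, such as maturation rate, does not account for it.

The actual reason remains unsettled. Transcripts from the reporter could be carried selectively down the axon and translated there. Alternatively, stray light in the crowded nerve cord could be lifting the dimmer channel at cell bodies. Neither idea is firm enough to supply a correction factor, and the shift is no evidence for where native channel isoforms lie.

Fortunately, she can fix the design without resolving the mechanism. She should choose one compartment in advance, use the same unsaturated settings for both types, and identify the compartment in every result. Combining sites would require showing that they agree in the same neuron type, which she should not expect with this reporter.

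I recommend dropping the maturation correction and scoring both types at their terminals.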